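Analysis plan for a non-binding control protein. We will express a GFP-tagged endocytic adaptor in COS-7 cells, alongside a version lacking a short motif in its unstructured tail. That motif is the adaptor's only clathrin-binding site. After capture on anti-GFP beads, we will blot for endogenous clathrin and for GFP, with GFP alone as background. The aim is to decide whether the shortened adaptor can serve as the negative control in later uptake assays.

This deletion removes the adaptor's only site for clathrin, so lost binding is the right expectation. Deletions can mislead when a protein has several possible sites. In COS-7 overexpression pulldowns, for example, talin1 recovers more Caskin2 after losing R8, a domain that binds Caskin2 directly, and other talin regions also recover that partner. Our adaptor has no second site to take over.

We will therefore analyse the blot as usual, expressing clathrin relative to captured bait. If the shortened adaptor falls to background, we will adopt it as the control.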